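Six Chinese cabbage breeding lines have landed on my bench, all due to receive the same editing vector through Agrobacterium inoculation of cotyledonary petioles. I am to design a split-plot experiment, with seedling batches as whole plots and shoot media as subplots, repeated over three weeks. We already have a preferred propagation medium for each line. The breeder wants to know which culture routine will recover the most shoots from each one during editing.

I will assign 50 µM tenoxicam or solvent to the whole plots at germination, then withdraw it. Making it a shoot medium factor would be easier, but would probably miss the benefit, which appears to depend on treatment before the bacteria arrive. The subplots will compare each line's usual NAA with higher levels at fixed cytokinin, all on inoculated explants. Infection lowers shoot yield and can raise auxin needs, so the propagation recipes are only starting points. Evidence for the pretreatment is narrow, so I will judge each line against its own control.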